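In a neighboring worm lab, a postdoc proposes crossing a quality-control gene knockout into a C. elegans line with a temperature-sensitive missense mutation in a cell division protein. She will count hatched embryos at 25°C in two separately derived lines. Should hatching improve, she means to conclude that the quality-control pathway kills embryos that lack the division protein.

Her conclusion requires that the rescued embryos really lack the protein, and hatch counts cannot show that. In budding yeast, the ligase mutant cdc9-1 appears rescued by RAD14 deletion while retaining its ligase, and this can repeat in separately made strains. The same effect isn't established in worms, but a missense allele leaves a protein that could persist, so she should look.

After confirming the hatching in lines from a fresh cross, she should collect embryos from those lines, the single mutant and wild type. She should immunoblot them with a loading control, using her restrictive condition and also the rescue temperature if it differs. The single mutant will show whether heat depletes this protein at all.

More protein in the double would mean reporting rescue associated with restored protein, with the cause left open. Equal depletion would justify further genetics, as a bypass suppressor is invisible on a blot. She should then knock out a second gene specific to the pathway and restore the first with a transgene. I would approve the pathway claim only with continued depletion, a second rescue and reversal by the transgene.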